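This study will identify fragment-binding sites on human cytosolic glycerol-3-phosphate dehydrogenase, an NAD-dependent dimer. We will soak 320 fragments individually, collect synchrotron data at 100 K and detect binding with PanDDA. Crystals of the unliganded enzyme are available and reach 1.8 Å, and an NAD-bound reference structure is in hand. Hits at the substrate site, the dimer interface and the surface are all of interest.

Protein state. We will screen NAD co-crystals unless an apo pilot shows a clean background. PanDDA requires a locally reproducible ground state, and loops left mobile by a missing cofactor can dominate its event list even at high resolution. We will compare apo and holo loops for missing residues, density and B-factors. Blocking the NAD pocket is acceptable because ligands there are unlikely to be selective.

Preparation. Protein at 20 mg/ml will receive 5 mM NAD before drops are set, without substrate or inhibitor. NAD will be increased if estimated occupancy, free NAD/(free NAD + Kd), does not exceed 95%. Soaks will use 100 mM fragment in 10% DMSO for 24 hours, supplemented with NAD if mock soaks deplete it.

Pilot. Because the benefit is not established across enzymes, we will first analyze about 40 solvent-only crystals and several fragment soaks. Recurring loop events will prompt completion of the ground-state model, followed by a change of protein state if they remain.

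Interpretation. Residual density beside convincing ligands will be examined for alternative conformations. Inhibition will require a separate assay.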